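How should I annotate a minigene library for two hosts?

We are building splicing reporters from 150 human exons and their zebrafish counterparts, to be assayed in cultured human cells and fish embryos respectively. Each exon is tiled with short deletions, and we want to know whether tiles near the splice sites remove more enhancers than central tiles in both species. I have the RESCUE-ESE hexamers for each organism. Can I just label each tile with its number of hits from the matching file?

Best answer: Check the files first. The zebrafish hexamers are mostly C-rich and A-poor, unlike many verified enhancers, and favour amino acids avoided near fish exon boundaries, although those boundaries resemble mammalian ones. Your labels could therefore invent a host difference.

Compare each file's base composition with coding sequence and verified enhancers. Then, across each genome's internal exons, regress amino acid frequencies on boundary distance. The slopes should correlate negatively with those amino acids' representation in the hexamers. If a file fails, label both libraries with the human or shared hexamers, after testing those likewise.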